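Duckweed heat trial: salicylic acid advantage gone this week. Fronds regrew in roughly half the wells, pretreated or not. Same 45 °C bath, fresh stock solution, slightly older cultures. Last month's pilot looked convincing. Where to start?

Start with the pilot's raw counts, especially how many untreated wells it had. If it rested on a few wells, or one plate per treatment, my best bet is that it overstated the benefit. When half the wells regrow anyway, three controls will show one or no survivors half the time. This week's challenge left plenty of room to see protection, so trust it more if it was the larger test.

If the pilot was well replicated, see which group changed. If controls now survive better, suspect culture age or a milder heat dose. Crowding and nutrient depletion alter stress tolerance, so use cultures a fixed time after transfer, say seven days. Put a probe in a spare well, too, because volume and immersion depth change how quickly wells reach 45 °C, and time the exposure from when they get there. If treated fronds now do worse, suspect the new stock. Check the calculation, whether you used the acid or sodium salt, that it fully dissolved, and that the final pH and solvent match the controls.

Next, run untreated fronds for a half, one, one and a half and two times your current exposure, and pick a duration leaving about 20 to 30% regrowth. Then test young and older cultures side by side with vehicle alone, your pilot dose, and a third of and three times that dose, keeping the pilot's pretreatment time. Use about twelve wells per combination, mixed across plates, with equal starting frond numbers. Include unheated wells at each dose, since salicylic acid itself can slow growth, and rinse everything into fresh medium before heating.

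Photograph at days zero, three and seven and measure green area, which is more sensitive than scoring regrowth as yes or no. Keep bleached fronds for two weeks, as sheltered daughter fronds can emerge late. If no advantage appears across three separate runs, conclude that there is no useful effect under these conditions.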